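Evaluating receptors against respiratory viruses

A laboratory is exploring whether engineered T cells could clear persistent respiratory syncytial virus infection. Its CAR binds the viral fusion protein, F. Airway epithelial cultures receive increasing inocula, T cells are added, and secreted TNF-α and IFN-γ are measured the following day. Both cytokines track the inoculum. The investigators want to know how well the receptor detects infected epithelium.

Such curves arise as T cells respond to whatever accessible antigen the well contains. Raising the inoculum increases both the number of F-bearing cells and the number of F-bearing particles they release. Particles can trigger a CAR directly, so the curve alone cannot identify the stimulus. How widely this happens is uncertain, and each receptor needs testing.

Omit the epithelium and incubate 50,000 T cells for 24 hours with purified virions at zero and 0.5–8 infectious units per cell. Run irrelevant-CAR and non-transduced cells alongside, using anti-CD3/CD28 as the positive control. Secretion restricted to the F-specific CAR indicates particle recognition.

Next, quantify virus in the culture supernatants by RT-qPCR at every inoculum, and compare cocultures with virion-only wells at equal genome counts. Similar cytokine levels mean that particles could account for the signal. Do not subtract one value from the other, because the stimuli may not be additive.

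Detection of infected epithelium requires its own evidence, such as F staining on unpermeabilised cells together with CAR-specific lysis.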